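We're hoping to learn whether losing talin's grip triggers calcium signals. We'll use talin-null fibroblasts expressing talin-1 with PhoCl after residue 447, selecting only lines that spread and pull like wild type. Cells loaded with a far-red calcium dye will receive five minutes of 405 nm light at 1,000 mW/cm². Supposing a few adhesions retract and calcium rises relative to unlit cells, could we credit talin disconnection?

The usual objection, that the insert cripples talin, is covered by your selection of normally behaving lines.

I'm more concerned that a harsh stimulus is being used, with a modest response as the only evidence that it hit its target. Such a stimulus can disturb a cell directly while leaving the intended connection working, and the disturbance then gets mistaken for success.

At your intensity, neither PhoCl nor PhoCl2c in talin brings about collapse. Why is unresolved, but you can't count on load to make them release quickly. Occasional retraction also occurs with noncleavable talin, probably through light damage, which could raise calcium too. You might therefore describe an injury as mechanical signaling.

Rebuild the junction with AsLOV2 on the head and Zdk2 on the rod. They stay bound for minutes under talin-scale loads in darkness, and repeated 458 nm pulses near 3 mW/cm² part them. V416L works most consistently because it is slow to rebind. Tag the chains with mCherry and YPet, avoid 488 nm, and look for inward rod movement and collapse within tens of seconds. Credit the calcium rise to disconnection only if it follows that separation and is absent from identically lit cells carrying light-insensitive AsLOV2.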